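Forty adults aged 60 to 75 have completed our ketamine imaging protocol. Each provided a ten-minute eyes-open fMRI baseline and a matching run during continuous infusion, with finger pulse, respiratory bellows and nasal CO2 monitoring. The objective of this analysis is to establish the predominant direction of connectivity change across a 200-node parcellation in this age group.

Direction will be assessed under five clean-ups, because ketamine can appear mainly to strengthen connections after physiological or tissue regression and mainly to weaken them after independent component analysis (ICA) denoising. Thorough monitoring cannot settle this, as structured artefacts may outlast regression.

All models include 24 motion terms, with matching 0.01 Hz high-pass filtering of data and regressors.

- Model A adds cardiac and respiratory phase, heart rate, respiratory volume and end-tidal CO2.
- Model B adds white matter and cerebrospinal fluid signals.
- Model C adds each run's spatial ICA noise components, visually verified in both conditions.
- Model D, the primary analysis, fits A and C simultaneously.
- Model E extends B with phase-randomised ICA and physiological regressors, each correlating below 0.1 in magnitude with its source.

If E reproduces a reversal seen in D, lost degrees of freedom may be responsible. Otherwise, regressor count is an unlikely explanation.

Paired Fisher z differences will undergo false discovery rate correction and a dual regression cross-check. Because ICA can overclean, we will publish every model's increases, decreases and overlap, marking disagreements as pipeline-dependent.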